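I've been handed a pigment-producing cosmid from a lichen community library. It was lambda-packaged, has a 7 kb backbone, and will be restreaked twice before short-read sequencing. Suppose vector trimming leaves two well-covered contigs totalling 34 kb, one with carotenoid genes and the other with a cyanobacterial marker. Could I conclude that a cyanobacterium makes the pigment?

A mixed colony is the obvious worry, but two restreaks should dispose of that. What bothers me is counting containers as though I were counting their contents. Whatever a method cannot separate, it reports as one thing with everybody's properties. Clustering neural responses can likewise undercount the variables encoded, probably partly because correlated ones merge. If my clone holds two fragments, I'd be giving one organism another's genes.

Fosmids can carry two inserts between two complete backbones, concealed by short-read assembly and trimming. For cosmids I only suspect it, but the ordinary insert length is no defence, as the doubled circle would be a packageable 48 kb. I'll get long reads spanning each backbone into unique flanks, then digest with an enzyme cutting only once per backbone. Two fragments should mean two inserts. Until then, the pigment genes' owner stays unassigned.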